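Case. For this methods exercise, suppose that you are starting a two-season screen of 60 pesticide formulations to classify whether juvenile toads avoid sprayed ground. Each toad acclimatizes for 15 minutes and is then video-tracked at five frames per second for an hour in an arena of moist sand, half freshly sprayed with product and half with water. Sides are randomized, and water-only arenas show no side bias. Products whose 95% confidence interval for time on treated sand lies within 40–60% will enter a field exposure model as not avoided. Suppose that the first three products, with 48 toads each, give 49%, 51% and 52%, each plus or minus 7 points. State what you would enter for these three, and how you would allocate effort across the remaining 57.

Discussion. The three intervals are 42–56%, 44–58% and 45–59%, so all meet the stated rule. What remains open is whether an avoided product would have scored differently.

Toads that never moved would average 50% under randomization. However, individual scores of zero or 100 would give an interval near plus or minus 14 points. The observed 7 implies a standard deviation near 24, so many animals visit both sides, and wholesale immobility can be dropped. Side bias is already excluded. Intoxication could hold toads on treated sand and offset repulsion, but nearly exact cancellation for three products seems unlikely.

Timing is harder to dismiss. That spread corresponds to only about four independent choices per toad. An immediate irritant could act within those, but discomfort that requires uptake through the skin may take tens of minutes to hours. If a toad changes sides roughly every quarter hour, the sensation could arrive after it has left the source. Recently handled animals may also spend that hour seeking an exit, choosing a resting place only later. Toads absorb water through their pelvic skin while settled, so that later choice could dominate field exposure. Water-only arenas cannot reveal this lag, and additional toads would only measure the first hour more precisely.

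Continuing unchanged would commit 2,736 more toads to that uncertainty. Longer recording costs arena time but no additional animals per trial. Twelve arenas running overnight would cover the remainder in 228 nights, and 24 would need 114, which is plausible over two seasons. One frame every few seconds should suffice for occupancy.

Delayed avoidance is a substantial risk, though these data do not establish it. The three products should be entered as showing no avoidance in the first hour, with field classification pending. Retest them first for about 12 hours spanning the night, alongside water-only arenas, and examine occupancy hour by hour. Then screen the remaining 57 at the duration where preference levels off, budgeting for overnight runs and returning to one hour only if it predicts the later result.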